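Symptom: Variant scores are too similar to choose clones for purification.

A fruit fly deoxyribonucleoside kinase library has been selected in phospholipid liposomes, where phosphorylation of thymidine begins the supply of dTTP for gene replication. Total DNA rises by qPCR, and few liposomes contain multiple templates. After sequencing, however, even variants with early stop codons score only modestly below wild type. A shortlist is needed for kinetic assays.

Likely cause: Productive liposomes are supplying the others. Phosphorylation does not ensure that a product stays inside, and neither deeper sequencing nor sparser loading prevents its escape.

Remedy: Reselect before shortlisting, using 30 mol% cholesterol to tighten the bilayer. Make up the remainder with 35% DOPC, 25.2% DOPE, 8.4% DOPG and 1.4% cardiolipin.

Check first: Encapsulate wild type and a distinguishable stop mutant in different batches. Incubate them singly and combined 1:1 after their last thaw, with external DNase. From specific qPCR, compute A = E^(Ct_start − Ct_end), E being the fold increase per cycle. Cross-feeding shows as greater mutant amplification in the combined sample. Replicate this with old and new membranes, since the benefit is not established across enzymes and the best cholesterol level is unknown. Favor the highest wild-type-to-mutant ratio of A that leaves sufficient DNA.

If scores remain close: Expect some residual feeding, and try diluting or capturing escaped nucleotide. If enrichment worsens only with premixed templates, reduce DNA loading. Choose clones after several rounds.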